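Whatever is collected along with a target tends to be reported as part of it.

Marine algae grown in selenite carry some on their surfaces, even after a saline rinse. When the cells are extracted, this coating joins their contents, and they appear to hold more selenite inside than they do.

Vesicles spun down from virus-infected cultures arrive mixed with virus particles. RNA from both ends up in one tube, so the vesicles are credited with cargo that merely settled beside them.

**Apply it**

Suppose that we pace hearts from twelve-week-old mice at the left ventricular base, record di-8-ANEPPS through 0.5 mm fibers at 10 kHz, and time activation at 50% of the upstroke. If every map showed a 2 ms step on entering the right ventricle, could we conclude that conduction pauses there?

A fiber over a thin wall also gathers more than its target.

| Target | Extra contribution | Misreading |
|---|---|---|
| Algal interior | Surface selenite | More uptake |
| Vesicles | Viral RNA | More cargo |
| Right ventricular wall | Probably septal light | Later activation |

The last misreading must be learned. With left ventricular pacing, right ventricular upstrokes often rise quickly and then creep higher, postponing the 50% crossing by about 2 ms. The whole step could be artifact.

Unlike the other extras, this one can't be washed off or digested. Instead, check whether late sites have two-phase upstrokes, and retime every site at its derivative peak, confirming that this falls on the fast phase. That roughly halves the error, so even a remaining 1 ms proves nothing. Report both timings, and claim a pause at such sites only if unipolar electrograms confirm it.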